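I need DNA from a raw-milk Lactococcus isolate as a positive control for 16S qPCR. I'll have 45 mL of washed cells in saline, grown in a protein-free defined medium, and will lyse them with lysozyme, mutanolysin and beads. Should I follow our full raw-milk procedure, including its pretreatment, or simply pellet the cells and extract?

A tough Gram-positive wall is the common concern, but your enzymes and beads cover that. Spinning first does resemble a troublesome arrangement, in which cells become packed into surrounding material before anything has dispersed it.

That requires a matrix that sediments with them. In raw milk, casein forms a clot and probably hampers proteinase K during host depletion. This is the setting in which adding EDTA before the spin gives three- to fourfold more signal than treating the pellet.

Your isolate came from milk, but washed cells from a protein-free medium bring no casein with them. There is no clot for the pretreatment to prevent. Take the second route: pellet the cells directly, lyse them and purify the DNA.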